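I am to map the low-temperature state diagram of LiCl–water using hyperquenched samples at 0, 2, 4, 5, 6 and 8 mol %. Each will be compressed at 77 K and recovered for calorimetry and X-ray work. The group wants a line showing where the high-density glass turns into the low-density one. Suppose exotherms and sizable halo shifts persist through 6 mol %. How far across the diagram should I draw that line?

I can't just join the exotherms, because hyperquenched 5.8 mol % gives one, with a large halo shift, while apparently only relaxing. I need the concentration where the dense glass loses its own, lower glass transition.

I'll pressure-anneal every sample, including water, by warming to 175 K at 1.9 GPa, unloading to 0.15 GPa at 140 K and quenching to 77 K. On first heating at 30 K/min and ambient pressure, I expect a transition near 120 K up to 4.3 mol %. Results aren't uniform across labs, so I'll locate the changeover myself, with diffraction during warming alongside. I won't sort samples by large 140 K rescan steps, since frozen, pressure-amorphized and annealed LiCl can have those while staying polyamorphic to about 10 mol %.

Is this sure to work? I can rely on distinct glass transitions in the dense and expanded states as grounds for drawing the line. A missing lower transition plus halo drift makes relaxation only probable, since overlapping halos could conceal a sharp change. I'll end the line where both signs appear and mark those compositions as probably relaxing.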